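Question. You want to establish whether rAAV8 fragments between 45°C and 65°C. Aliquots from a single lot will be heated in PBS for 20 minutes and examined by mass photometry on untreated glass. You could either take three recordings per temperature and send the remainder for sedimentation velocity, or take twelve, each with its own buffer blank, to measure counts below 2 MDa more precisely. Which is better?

Model answer. Variation between preparations can be dismissed, because all aliquots share one lot. What matters is that heating alters both the particle and its behaviour at the detector. Repetition reduces random error, but cannot remove a false signal that comes from the sample and varies along the series.

For rAAV8, that signal is a low-mass spread, probably caused by capsids touching the glass and departing. It weakens above roughly 60°C as they begin to stick. Twelve recordings could show, very precisely, that the most damaged aliquots look cleanest.

Choose the first design. Broad counts below 2 MDa can be largely artifact, and blanks lack the capsids needed to reproduce it. Inspect signed histograms to see whether positive and negative spreads decline together with unbinding. Run sedimentation at 230 and 260 nm, treating the spread as background wherever nothing moves more slowly than capsids. Challenge any peak around 0.7–1 MDa with nuclease, since the hottest aliquots may release real DNA.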